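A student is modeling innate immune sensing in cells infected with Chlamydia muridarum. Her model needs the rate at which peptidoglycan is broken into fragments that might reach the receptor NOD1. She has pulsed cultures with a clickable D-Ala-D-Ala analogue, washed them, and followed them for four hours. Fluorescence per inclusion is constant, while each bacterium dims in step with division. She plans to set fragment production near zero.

**Do her measurements justify that setting?**

They do not. Breakdown removes label at rate kL, but leftover probe can replenish it equally fast, even with excess native dipeptide present. Chlamydial wall label can be lost roughly ten times faster than dilution suggests, so her model could miss a major source of fragments.

**Which experiment would supply the missing rate?**

She should confirm that 125 µM MP265 prevents labeling, then chase with it beside vehicle and competitor controls, fixing at 0, 5, 15, 30, 45 and 60 minutes, then hourly. Extra wells should move from inhibitor to probe-free medium at one hour. Renewed signal 30 to 60 minutes later exposes a reservoir. Counterstaining, viability testing and a second inhibitor guard against artifacts.

**What should enter the model?**

She should fit background-subtracted inclusion totals from the blocked chase to A·exp(−kt) + C, then multiply k by the amount of peptidoglycan undergoing turnover. This estimate is provisional, because arrest may alter degradation and fragments may be recycled before reaching NOD1.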